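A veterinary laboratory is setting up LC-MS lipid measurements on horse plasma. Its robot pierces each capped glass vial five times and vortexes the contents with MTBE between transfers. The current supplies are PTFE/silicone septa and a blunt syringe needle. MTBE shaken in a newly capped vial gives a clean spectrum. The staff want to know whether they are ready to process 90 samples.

**Does the clean spectrum settle the matter?**
No, because that septum was intact during shaking. Repeated piercing breaks the PTFE, letting MTBE extract polysiloxanes from the silicone. Blanks must undergo the entire routine.

**Which closure should they choose?**
They should use PTFE alone, without backing, and expect polysiloxane signals roughly a hundred times lower, confirming this in their blanks. Although these discs do not reseal, they work with chilled, promptly processed vials.

**What else must change?**
They need a conical needle with a side port, because blunt ones can cut plugs from the discs and clog.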